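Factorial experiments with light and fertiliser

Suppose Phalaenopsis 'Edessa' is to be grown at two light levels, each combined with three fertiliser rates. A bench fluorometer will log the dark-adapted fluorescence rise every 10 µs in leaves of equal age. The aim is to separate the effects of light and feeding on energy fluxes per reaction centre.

Even a balanced design inherits the flux equations' assumption that photosystem II units are unconnected. Estimated connectivity is higher in low light, and correction can reverse light effects or leave them nonsignificant.

For every trace, calculate C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). Numbers denote microseconds, FJ is fluorescence at 2 ms, and Fm is the maximum.

The effect's size on other instruments is uncertain, so compare 1 + C across treatments. Fit the factorial model before and after multiplying each trace's fluxes by its factor. Accept effects found in both fits, and report the others as model-dependent.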